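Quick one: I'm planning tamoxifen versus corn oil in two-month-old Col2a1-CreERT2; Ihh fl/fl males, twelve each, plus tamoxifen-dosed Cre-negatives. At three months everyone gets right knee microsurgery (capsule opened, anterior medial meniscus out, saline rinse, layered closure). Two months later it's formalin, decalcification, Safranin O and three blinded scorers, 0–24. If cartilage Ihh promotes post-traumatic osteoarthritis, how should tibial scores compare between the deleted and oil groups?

Inducible Col2a1 deletion works best in young cartilage, where the promoter is highly active. Activity falls with age, so incomplete recombination is a reasonable concern. At two months, however, substantial articular recombination is still expected, and the month before surgery allows existing Ihh and tamoxifen to clear. Deletion would have to be poor to erase the effect; partial deletion would merely narrow it. The dosed Cre-negatives cover lingering tamoxifen effects.

Meniscal surgery relies on altered loading causing more damage than the approach itself, which matters in a joint as small as a mouse knee. Opening, rinsing and closing the capsule does cause transient inflammation, but careful sham surgery generally leaves little cartilage damage at two months compared with meniscal loss. Every group also receives the same operation, and any injury from it is still joint trauma. Shams would be needed to attribute damage specifically to meniscus removal, but their absence does not undermine this comparison.

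Safranin O scoring assumes that lost staining reflects disease rather than a different starting matrix. Deleting Ihh during early development would violate that assumption by deforming the joint. These joints form with Ihh intact and complete most of their growth before induction, so baseline differences should be small beside surgical erosion.

If cartilage Ihh promotes post-traumatic osteoarthritis, deleted mice should have lower tibial scores than oil-treated mice, with better retained staining and less fibrillation and erosion. Tamoxifen-dosed Cre-negatives should resemble the oil group. Protection will probably be partial because the mechanical injury remains.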